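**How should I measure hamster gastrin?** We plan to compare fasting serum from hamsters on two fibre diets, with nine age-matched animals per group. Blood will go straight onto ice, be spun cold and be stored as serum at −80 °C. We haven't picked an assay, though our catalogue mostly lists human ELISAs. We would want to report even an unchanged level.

**Best answer.** Most people would fret about peptide degradation, but your cold handling addresses that.

I'd look at borrowing a detector from another species. Recognition depends on small molecular details, so a variant can be abundant and barely register. A sensitive stain for brain metals misses cases that mass spectrometry finds, probably because it reveals only certain compounds. If hamster gastrin is similarly overlooked by the antibodies, a dietary effect could vanish.

I can't say that happens in hamsters. But a human ELISA already published for mice can miss their established hypergastrinaemia, with poor recognition one possible reason. Your null therefore needs a biological positive control on top of spikes and dilutions.

Get serum from about four hamsters on strong, sustained proton pump inhibition, verify acid suppression, and compare them with four matched normals. If your candidate kit can't clearly distinguish them, try a rodent-validated radioimmunoassay and put it through the same test.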